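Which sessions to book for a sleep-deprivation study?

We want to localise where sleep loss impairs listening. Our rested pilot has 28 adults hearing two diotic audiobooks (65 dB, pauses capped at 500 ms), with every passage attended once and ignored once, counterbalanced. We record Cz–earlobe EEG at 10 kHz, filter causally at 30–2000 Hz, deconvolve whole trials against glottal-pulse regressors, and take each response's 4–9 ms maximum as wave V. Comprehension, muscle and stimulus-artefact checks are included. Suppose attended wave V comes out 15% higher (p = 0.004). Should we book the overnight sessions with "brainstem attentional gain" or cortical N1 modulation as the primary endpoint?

The choice turns on what else could add 15% to that peak. Speech-derived wave V is typically a few tenths of a microvolt at most, so you are explaining a few tens of nanovolts. Acoustic differences are handled by attending and ignoring the same passages, and your checks address muscle and stimulus pickup. Taking a maximum inflates amplitudes in noise, but both streams share the same EEG and equal recording time, so that bias should be similar.

Cortical contamination looks excluded by latency, and a causal filter indeed cannot move a late response earlier. However, 4–9 ms is a lag relative to each glottal pulse, and those pulses come in syllable-length runs. Cortex is simultaneously responding to consonants and word onsets that occurred about 100 ms before. Deconvolution corrects for correlations within the pulse train, but it does not remove responses to correlated features missing from the model. Those can appear as a broad pedestal under wave V, even at negative lags. Capping pauses at 500 ms leaves plenty of that slow structure.

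Would your high-pass remove it? Cortical responses are on the microvolt scale and can change by tens of percent with attention. A first-order 30 Hz filter attenuates 5 Hz only about sixfold, and second-order about thirty-sixfold. Depending on the slope, the remainder could be comparable to your entire effect. An absolute maximum counts any such offset as gain, and a consistent offset can easily produce p = 0.004. This is a credible risk, although it doesn't prove the brainstem effect false.

I would book with cortical N1 modulation as primary, recorded with a passband that preserves it, and I am fairly confident that is the better use of the nights. Keep wave V secondary. Before attaching the word "brainstem" to it, plot the pilot's attended-minus-ignored waveform from well before zero lag and remeasure wave V against its following trough. Real gain should survive and follow the wave's narrow shape, whereas leakage should extend broadly on either side.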